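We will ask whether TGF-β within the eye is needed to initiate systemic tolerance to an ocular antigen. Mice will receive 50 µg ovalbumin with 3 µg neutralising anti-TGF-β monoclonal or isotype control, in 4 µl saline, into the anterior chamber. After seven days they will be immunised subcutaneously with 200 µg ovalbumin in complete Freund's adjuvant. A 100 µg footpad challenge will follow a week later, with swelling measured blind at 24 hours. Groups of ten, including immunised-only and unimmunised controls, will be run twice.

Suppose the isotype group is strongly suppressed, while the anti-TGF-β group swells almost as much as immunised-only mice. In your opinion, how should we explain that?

Antigen placed in the anterior chamber is taken up by antigen-presenting cells exposed to aqueous humor rich in TGF-β. These cells carry a tolerising signal to the thymus and spleen, where regulatory T cells arise that suppress delayed hypersensitivity. Co-injected antibody neutralises TGF-β during that first encounter.

Aqueous drains into the blood, so could the antibody be acting in those organs instead? In the eye, 3 µg in a few microlitres gives roughly 500 µg/ml. Even if it all escaped, it would give roughly 2 µg/ml in blood, and less after spreading into tissues. Systemic TGF-β blockade in mice usually takes 100 µg or more, often repeatedly, so this dose is very unlikely to work that way.

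Suppression in the isotype group shows that tolerance survives the injection and the presence of IgG. Its near-complete loss with anti-TGF-β, reproduced in both runs, is best explained by TGF-β within the eye being needed to initiate systemic tolerance to ovalbumin.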